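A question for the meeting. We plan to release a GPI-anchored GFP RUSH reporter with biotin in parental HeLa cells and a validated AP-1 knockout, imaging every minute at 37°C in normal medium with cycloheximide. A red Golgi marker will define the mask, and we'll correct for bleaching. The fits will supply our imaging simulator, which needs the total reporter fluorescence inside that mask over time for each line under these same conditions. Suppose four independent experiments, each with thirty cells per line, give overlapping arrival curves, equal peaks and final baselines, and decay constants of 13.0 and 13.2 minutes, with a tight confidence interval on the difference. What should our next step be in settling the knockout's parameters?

Begin with what the simulator has to reproduce, which is total reporter fluorescence inside the Golgi mask over time, in these lines and under these conditions. Your experiment measures that very quantity. Arrival, peak and final baseline agree, and the decay constants differ by 0.2 minutes, or about one and a half percent.

Could that agreement simply reflect poor sensitivity? One-minute imaging samples a thirteen-minute decay well, and you have four independent experiments. Provided the interval reflects variation among those experiments, its tightness supports a small difference, which says much more than a failure to reach significance.

Now consider what the mask could hide. Losing AP-1 might move reporter between Golgi subcompartments, change the carriers it leaves in, or provoke compensation by another pathway. Nearby endosomes might also contribute fluorescence. These possibilities would matter if you claimed that AP-1 has no role in sorting this cargo. They do not undermine a simulator of the summed signal, because whatever they contribute is already included in the measured curves.

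The technical worries are similarly limited. The knockout is validated, bleaching is corrected, and cycloheximide suppresses fresh reporter synthesis. The drug could influence trafficking, but it belongs to the conditions being simulated. Equal peaks and baselines also make it unlikely that matching decay constants conceal different amplitudes or a retained pool. A temperature block or acute depletion would describe a different experiment, so neither would improve these parameters.

The next step is therefore to give the knockout the same parameters as the parental line, using one joint fit with its experiment-to-experiment uncertainty, and to proceed with the simulator. As a single check, overlay the simulated curve on each line's existing data and look for systematic departures. If the results come out as you suppose, I am very confident that this is adequate without further imaging. Record the decay constant as describing loss of fluorescence from the mask under these conditions.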